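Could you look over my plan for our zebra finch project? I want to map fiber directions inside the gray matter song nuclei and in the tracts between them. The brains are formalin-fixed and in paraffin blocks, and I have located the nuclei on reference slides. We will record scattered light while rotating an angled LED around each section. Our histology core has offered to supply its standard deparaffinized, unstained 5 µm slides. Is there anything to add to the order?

Change the order to "cut, dry without melting, and leave in wax." Paraffin sections scatter strongly and can reveal gray matter orientations. After xylene, expect measurable tracts but mostly noise inside the nuclei, which staining only partly repairs.

Set your exposure on the waxed slides, record the full rotation, and examine the nuclei before returning anything for staining. The evidence for this benefit is thin and may not carry over to finches, so also request one dewaxed neighbor for comparison. Look for opposing intensity peaks and directions that repeat across consecutive waxed sections.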